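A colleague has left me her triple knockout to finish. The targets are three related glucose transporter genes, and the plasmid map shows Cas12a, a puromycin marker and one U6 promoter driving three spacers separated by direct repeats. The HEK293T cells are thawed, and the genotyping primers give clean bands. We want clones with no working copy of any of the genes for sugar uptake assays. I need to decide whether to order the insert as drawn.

The usual approach is to let Cas12a process a compact array, and its flaw shows up in stably transformed rice, where it can leave most regenerated plants incompletely edited. For that job I'd use a dedicated Pol II guide cassette with hammerhead and HDV ribozymes around every crRNA. But these are human cells, where compact U6 arrays work. I have no reason to rebuild her design.

First, I'll check that each spacer targets a shared coding exon beside a suitable PAM, and that the insert has no run of thymidines that would terminate U6 transcription. Then I'll order it as drawn, clone it and verify it by sequencing.

Second, I'll transfect it alongside a non-targeting control and select briefly with puromycin to enrich for cells that took up the plasmid.

Third, I'll sequence amplicons from the pool at all three loci. Results with guide layouts are mixed between labs, so I want to see this one cutting in our cells before spending weeks on clones. If one locus lags, I'll replace that spacer first.

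Fourth, I'll isolate single cells, expand about 30 clones and genotype them. HEK293T can carry more than two copies of a locus, so I'll require every detected allele to be disruptive. Any clone that looks like a mixture gets recloned.

Fifth, I'll take the observed fraction f of complete triple knockouts and use ln(0.05)/ln(1-f) to size any further screen. If f were 0.15, then 19 clones would give me a 95% chance of finding another.

Finally, I'll confirm protein loss and carry more than one independent clone into the uptake assay, so that a clonal quirk isn't mistaken for a phenotype. The insert order can go out today.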